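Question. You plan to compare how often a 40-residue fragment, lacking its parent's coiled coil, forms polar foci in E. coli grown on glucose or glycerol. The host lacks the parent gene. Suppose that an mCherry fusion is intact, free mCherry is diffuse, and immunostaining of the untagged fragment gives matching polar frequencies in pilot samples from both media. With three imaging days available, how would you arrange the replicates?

Model answer. A labelled fragment is representing an unlabelled one, and a label's own contacts can make up for a missing domain. In particular, mCherry can apparently pair up fragments that would otherwise stay diffuse, which ordinary controls miss and a comparison of monomeric and dimerizing GFP variants is designed to expose.

For that to mislead, localization must depend on the fluorescent protein. Here the untagged fragment localizes equally well in both media, with no full-length partner to carry it, so the mCherry fusion can be used as planned.

Grow one independent culture per medium each day, and image at matched density. Score about 100 fluorescent cells per culture from coded images, and compare the fractions with foci, treating cultures as the replicates.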